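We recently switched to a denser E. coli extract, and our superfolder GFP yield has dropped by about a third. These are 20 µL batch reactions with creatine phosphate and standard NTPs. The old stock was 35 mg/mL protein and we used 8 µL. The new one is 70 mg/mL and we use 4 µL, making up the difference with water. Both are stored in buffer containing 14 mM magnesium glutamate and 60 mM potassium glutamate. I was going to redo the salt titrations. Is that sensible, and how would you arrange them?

You halved the extract volume when the stock concentration doubled, so both reactions contain 14 mg/mL extract protein. That settles the one special concern with dense extract. When final protein goes well beyond 10–20 mg/mL, the NTP optimum rises, and two to three times the standard amount may be needed to recover yield. Your reactions remain in the ordinary range, where high NTPs inhibit. Keep them unchanged and do the salt titrations you planned.

1. Work out the carryover. The old extract supplied 5.6 mM magnesium and 24 mM potassium from its buffer. The new one supplies 2.8 mM and 12 mM, so the same premix now leaves you with less of both.

2. Add back 2.8 mM magnesium glutamate and 12 mM potassium glutamate in place of some of the water. Use this as the center of your titration.

3. Test magnesium at that center and at 2 and 4 mM above and below it. Run triplicates, holding DNA, energy mix, volume, temperature and incubation time constant.

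4. At the best magnesium level, vary potassium glutamate in steps of about 20 mM. If the best potassium level is far from where you started, check the neighboring magnesium levels again.

5. Include the old extract under its original conditions if any remains, and a reaction without DNA for each extract. Subtract the matching blank and convert fluorescence to yield with purified GFP standards.

6. Repeat the best condition on a different day before adopting it, and record total salts, including carryover, in the protocol.

If a gap remains, repeat the protein assay on both stocks and try a fresh aliquot of the new extract. Preparations differ in activity even at equal protein content, so the salts may not account for the whole drop.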